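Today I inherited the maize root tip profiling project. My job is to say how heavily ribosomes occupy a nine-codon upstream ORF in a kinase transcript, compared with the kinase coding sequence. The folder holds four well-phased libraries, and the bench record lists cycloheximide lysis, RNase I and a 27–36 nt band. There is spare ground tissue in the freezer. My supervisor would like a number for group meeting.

I could just divide reads per codon, but which ribosomes made it into that band? Those with empty A-sites protect around 21–25 nt, so they were left in the gel. If they favor starts, early codons and stops, my nine codons lost proportionally more than the kinase did. Good phasing only describes the survivors.

For the meeting, I'll label the number "27–36 nt footprints only" and explain that the real ratio is probably higher, maybe marginally. Masking the start and stop won't remove an early-codon effect. I can also compare against the kinase's first nine codons, though that sensitivity check is untested.

I shouldn't borrow a multiplier. Short footprints are usually scarce but can approach half, and the positional pattern is mostly one lab's, with uneven support from others. My uORF might even stall ribosomes with filled A-sites.

So the real answer is in the freezer. I'll remake libraries at 20–38 nt, check that the short reads are phased, and measure f = long ÷ (short + long) in each region. Leaving disomes aside, my correction is then f(kinase) ÷ f(uORF).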